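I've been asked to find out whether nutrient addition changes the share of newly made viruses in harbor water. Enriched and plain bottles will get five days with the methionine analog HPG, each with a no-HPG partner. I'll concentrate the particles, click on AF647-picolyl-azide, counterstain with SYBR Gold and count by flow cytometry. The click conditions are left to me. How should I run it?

The obvious worry is extra chlorophyll from the enriched bottles showing in the AF647 channel, but their no-HPG partners will reveal that.

What bothers me more is that I'm counting objects barely bright enough to register. In any such count, a modest shortfall in signal drops real positives below the threshold, where they are scored as negatives. A virion has very little protein to tag, so a half-hour click borrowed from cell work could make new viruses look old. Both shares would come out low, perhaps so low that I'd miss a nutrient effect.

I'll therefore start with a long, oxygen-free reaction in very dilute dye, which can both brighten virions and lower background. Excluding oxygen preserves catalytic Cu(I), and scarce dye probably sticks less where it shouldn't. After three PBS washes on 100 kDa filters, I'll use argon-bubbled solutions to make 250 µL containing 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM dye. Every tube, including the controls that set my gates, gets six hours in the dark at room temperature, closed with little headspace.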